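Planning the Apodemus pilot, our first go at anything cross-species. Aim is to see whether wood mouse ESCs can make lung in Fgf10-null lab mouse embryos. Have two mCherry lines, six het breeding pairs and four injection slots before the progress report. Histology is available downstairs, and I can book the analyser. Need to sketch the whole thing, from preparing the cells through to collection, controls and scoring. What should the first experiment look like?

I'd first establish whether either line reaches the lung, then spend the mutant embryos on the better one.

- Check karyotype, mycoplasma and uniform mCherry, and freeze low-passage vials in advance. Keep each line in its established medium.
- In slot one, compare both lines in wild-type blastocysts, about 25 each with six to eight cells. Transfer 12 to 15 per day 2.5 recipient and measure contribution at E14.5.
- Use slots two and three for the better line in het-cross embryos. From 80 transferred, expect roughly 8 to 10 nulls, only some chimeric.
- Use slot four for labelled mouse ESCs as the rescue control, keeping some embryos uninjected.
- Collect at E14.5 to E15.5, since nulls die at birth. Record resorptions, fluorescence, limbs and lung lobes.
- Measure body chimerism on the analyser against uninjected tissue. Genotype with an assay that ignores Apodemus DNA, or rescued nulls will look heterozygous.
- Section chests for mCherry, Nkx2-1 and E-cadherin, scoring epithelium and mesenchyme separately. Fgf10 is secreted by mesenchyme, so donor cells can rescue a lung whose epithelium remains largely host.

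Expand the colony now, because six females won't supply those embryos. Allow about 12 to 15 for superovulation. If neither line contributes in slot one, use the next to check at E9.5.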